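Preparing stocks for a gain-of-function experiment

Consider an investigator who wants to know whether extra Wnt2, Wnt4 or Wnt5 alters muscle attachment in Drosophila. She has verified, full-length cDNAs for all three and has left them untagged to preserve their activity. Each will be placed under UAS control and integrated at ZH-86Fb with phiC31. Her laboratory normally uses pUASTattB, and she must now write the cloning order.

Specify an attB UAS backbone with gypsy insulators flanking the cassette. In standard pUASTattB, untagged Wnt2 and Wnt4, like Wg, Wnt6 and Wnt10, can kill injected animals without Gal4, probably because the hsp70 promoter leaks. Extra embryos, diluted DNA and cooler rearing may all fail where insulation permits recovery. Put Wnt5 in the same backbone, since insulators can alter induced expression. Evidence for this remedy is limited, and some laboratories obtain functional Wg lines with the standard vector, so check each construct's larval and pupal survival against a harmless control.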